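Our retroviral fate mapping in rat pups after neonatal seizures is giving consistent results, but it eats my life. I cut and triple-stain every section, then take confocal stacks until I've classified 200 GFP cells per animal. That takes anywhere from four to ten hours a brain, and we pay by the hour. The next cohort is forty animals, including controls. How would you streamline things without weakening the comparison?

Keep the confocal for colocalization, but stop paying to search on it. Stain every sixth section from a random start, bank the rest in cryoprotectant, and map GFP cells on a widefield scope. Then collect short, automated stacks at systematically sampled positions and score them offline, blinded.

I'd also drop to 100 cells per animal, spread over at least four sections, since variation between animals usually matters more. For a 50% fate, sampling error only rises from about 3.5 to 5 percentage points. Keep 200 if a rare fate is your endpoint, and stain a second series for sparse brains.

Before committing, subsample your existing data this way and check that the effect and confidence interval hold. If they do, run all forty, mixing groups within each staining batch.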